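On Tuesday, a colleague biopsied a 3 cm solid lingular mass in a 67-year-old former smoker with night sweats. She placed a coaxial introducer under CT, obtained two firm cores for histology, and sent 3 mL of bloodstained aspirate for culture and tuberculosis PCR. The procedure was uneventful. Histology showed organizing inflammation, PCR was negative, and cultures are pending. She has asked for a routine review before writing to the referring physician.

Such results can come from a benign mass or from cores that cut only inflamed tissue beside a cancer. Any tumor cells in her syringe went unexamined. Next time, she should aspirate through the introducer before pulling it out, reserve sterile microbiology portions, and fix what remains in formalin for a cell block, counting malignancy in either sample. Blocks detect fewer cancers than cores but catch different ones, perhaps halving misses, although evidence is thin and warrants a local audit. Her letter should recommend further investigation because cancer remains possible.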